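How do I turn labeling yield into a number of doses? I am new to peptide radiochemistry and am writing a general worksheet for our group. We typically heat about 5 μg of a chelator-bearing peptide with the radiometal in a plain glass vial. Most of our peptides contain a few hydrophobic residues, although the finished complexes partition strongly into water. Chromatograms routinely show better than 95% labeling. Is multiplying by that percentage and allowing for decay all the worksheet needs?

Your worksheet is missing the term that may matter most:

Usable activity = starting activity × **recovery** × radiochemical purity × decay factor.

Recovery is the fraction you can actually take out of the vial. At this scale, hydrophobic regions can hold most of a peptide on the glass even when the complex as a whole prefers water. The chromatogram still looks excellent because the bound material never gets sampled. Enter less than 0.2 for untreated glass until you have a measurement. Avoid substituting an estimate from generic surface binding capacities, since the real loss can be double that or worse.

Give the worksheet these stages.

First, prepare silanized vials with 5, 15 and 30 μg of peptide, plus a plain vial as a control. Match the volume and heating to production conditions.

Second, count both the liquid you draw off and the drained vial. Correct for decay, then divide withdrawn by starting activity to obtain recovery.

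Third, pair the mass with the activity. Molar activity in GBq/μmol is MBq/nmol, with nmol = 1000 × μg / molecular weight. When you need only a small dose, consider taking a portion of a normal batch, because cutting the peptide encourages adsorption.

Fourth, use biodistribution to find an acceptable molar activity range, noting the peptide mass per animal. Do this before purifying away cold peptide. Tumor uptake can be greatest in the middle of the range, probably because some carrier fills sites outside the tumor while too much blocks the tumor itself.

Finally, adopt a mass within that range that recovers consistently, and verify it in a full batch.

The 0.2 default is a precaution based on little data, and the best molar activity depends on the tracer and model. Measure recovery even with silanized vials, and leave alone any preparation that already recovers well.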